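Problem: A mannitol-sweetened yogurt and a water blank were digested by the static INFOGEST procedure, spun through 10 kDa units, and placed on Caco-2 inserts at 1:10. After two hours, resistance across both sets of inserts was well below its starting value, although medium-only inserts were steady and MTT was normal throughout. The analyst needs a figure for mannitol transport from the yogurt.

Diagnosis: Because the blank also lost resistance, suspect digestive fluid components that passed the filter. Removing intact enzymes does not make a digest harmless, and normal MTT does not prove tight junctions. Discard this run, since leakage inflates mannitol transport.

Correction:

1. Centrifuge fresh yogurt and water digests for 10 minutes at 4,500 × g and 4°C.
2. Spin the supernatants through **3 kDa** units for 60 minutes at 4,000 × g and 4°C, checking mannitol recovery.
3. Sterilize through 0.22 µm and freeze at −80°C.
4. Dose washed monolayers at 1:10 in DMEM without serum or phenol red. The barrier usually withstands this, but 1:5 needs its own test for each food.
5. Read resistance just before dosing and at two hours. Divide each treated after/before ratio by the medium-only ratio and multiply by 100.

Report transport only when this score and viability are both at least 80% of control. If either is lower, increase the dilution. This fix has a mixed record across laboratories, so confirm it on your own inserts first.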